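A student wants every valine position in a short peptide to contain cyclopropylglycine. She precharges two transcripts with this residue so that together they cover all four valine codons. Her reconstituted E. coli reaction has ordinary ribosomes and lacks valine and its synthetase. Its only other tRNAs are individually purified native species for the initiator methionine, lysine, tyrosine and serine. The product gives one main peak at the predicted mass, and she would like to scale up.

Question 1: When does combining native tRNAs with transcripts spoil a codon assignment?

Answer: The trouble arises when they carry different amino acids and compete within one codon box. A native isoacceptor can overpower a weaker transcript despite a third-position mismatch. Even hyperaccurate ribosomes allow an anticodon C opposite a codon A, which is why a box is best split using transcripts for all its readers.

Question 2: Does this reaction contain such a competitor?

Answer: It does not. None of the native tRNAs belongs to the valine box, so a third-position mismatch alone cannot bring any of them onto a valine codon. The two transcripts may share codons with each other, but both deliver cyclopropylglycine. The whole box has a single meaning.

Question 3: What should she do next?

Answer: She should accept the mass as evidence of the intended product and scale up with the same components, checking the larger batch by mass spectrometry as she normally would. Transcribing the other tRNAs or changing ribosomes would add work without removing any rival.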